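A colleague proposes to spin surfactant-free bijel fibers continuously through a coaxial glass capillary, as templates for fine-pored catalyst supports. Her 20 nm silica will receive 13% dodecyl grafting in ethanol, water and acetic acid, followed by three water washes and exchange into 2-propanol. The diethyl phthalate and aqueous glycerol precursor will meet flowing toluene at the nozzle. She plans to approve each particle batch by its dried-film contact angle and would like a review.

Her approval test would pass particles that make coarse fibers. The washed dispersion will still be around pH 3, which gives pores approaching 10 µm, whereas the same particles taken to pH 8 give a sub-micrometer network with some aligned water cavities. Dried-film contact angles barely change between those conditions, so they cannot tell the batches apart.

She should titrate the aqueous dispersion with 0.1 M NaOH before exchanging the solvent. Approve the plan once a reading of pH 8 in water is required for every batch entering 2-propanol.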